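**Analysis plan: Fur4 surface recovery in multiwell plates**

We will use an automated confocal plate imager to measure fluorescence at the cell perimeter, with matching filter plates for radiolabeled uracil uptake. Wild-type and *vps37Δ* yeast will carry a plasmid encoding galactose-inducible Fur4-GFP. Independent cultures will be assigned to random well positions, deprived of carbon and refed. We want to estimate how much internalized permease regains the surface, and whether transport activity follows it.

**Control of synthesis.** The primary estimate will come only from wells without cycloheximide. A conventional chase takes for granted that recycling survives the drug, but 0.1 mg/ml added at refeeding leaves no detectable Fur4-GFP return in this mutant. The reason has yet to be worked out. Using such wells would make us miss the process we intend to measure.

**Schedule.**

1. We will induce with galactose for 90 minutes to build up tagged permease.
2. We will add glucose for 20 minutes to shut off the promoter.
3. We will wash the cells into carbon-free medium for 60 minutes to internalize the permease, and then take baseline readings.
4. We will restore glucose and measure perimeter fluorescence and uptake every ten minutes for an hour.

**Controls.** Wild type shows no return under this schedule, so it cannot demonstrate that the assay works. It will serve as the non-recycling control for leftover synthesis. At refeeding, part of each *vps37Δ* culture will also receive 0.1 mg/ml cycloheximide, with solvent added to the primary wells. Treated wells will be reported separately, and flat curves there will not count as evidence that the strain cannot recycle.

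**Calculation.** After background correction, we will subtract each culture's baseline from its later readings and normalize uptake to cell density. Wells from the same culture will be averaged, making the independent culture the unit of replication. We will report the change in untreated *vps37Δ* minus the change in wild type, with a confidence interval, for each readout.

**Decision.** If wild type gains surface signal, we will check the shutoff before interpreting the plate. If neither portion of the mutant recovers, we will treat the run as uninformative and revisit the strain and conditions. If both readouts rise in untreated *vps37Δ* beyond the wild-type control, we will report that rise as recycling.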